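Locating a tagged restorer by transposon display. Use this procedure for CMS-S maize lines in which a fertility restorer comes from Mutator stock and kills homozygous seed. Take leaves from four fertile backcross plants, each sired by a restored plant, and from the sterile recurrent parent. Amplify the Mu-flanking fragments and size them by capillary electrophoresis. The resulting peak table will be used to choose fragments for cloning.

Most people first look for a peak shared by all four fertile plants and discard the rest. That can lose the gene, because the causal insertion sometimes goes undetected in one relative.

1. Exclude peaks found in the sterile parent, then keep those in at least three fertile plants. An absence could be failed detection, swapped leaves or a new restorer at another locus. How often each occurs is unknown.
2. Test any perfect match first, holding near misses in case it fails.
3. Sequence each fragment and retest negatives by insertion-specific PCR with controls, since a missing peak doesn't prove a missing insertion.
4. Cross confirmed fertile noncarriers to a CMS-S carrier. Normal kernels point to another restorer, leaving the candidate standing. About half defective kernels indicates the same locus, so suspect a linked gene or another lesion in the candidate.
5. Separate linked candidates using recombinants, because neighbors also pass the filter.

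Accept the gene when independent alleles restore fertility and fail to complement the seed defect.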